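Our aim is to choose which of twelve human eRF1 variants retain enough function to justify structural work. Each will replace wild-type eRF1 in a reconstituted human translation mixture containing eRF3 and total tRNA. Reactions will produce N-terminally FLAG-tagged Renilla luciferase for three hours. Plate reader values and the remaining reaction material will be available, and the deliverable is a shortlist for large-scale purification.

The conventional analysis would rank variants by how much luminescence they restore, but this could put inactive proteins on the shortlist. Even without release factors, long reactions can approach full activity, apparently because ribosomes read through the stop and make a functional, extended enzyme.

We will therefore select variants by their ability to suppress extended products. First, we will map the downstream in-frame stop and transcript end, convert the distances at 0.11 kDa per codon, and pick a suitable gel. Wild-type, no-release-factor and no-elongation-factor controls will be assayed for light and blotted for FLAG. Because the effect is not consistent across laboratories, scoring will begin only once our no-release-factor control shows upper bands that persist after RNase A. If it does not, we will use a direct peptide release assay.

For each variant, we will divide extended-band signal by all reporter signal in the RNase-treated lane. Variants resembling wild type across independent reactions will advance. A normally sized band alone will not qualify a variant, since some can form without release factors.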